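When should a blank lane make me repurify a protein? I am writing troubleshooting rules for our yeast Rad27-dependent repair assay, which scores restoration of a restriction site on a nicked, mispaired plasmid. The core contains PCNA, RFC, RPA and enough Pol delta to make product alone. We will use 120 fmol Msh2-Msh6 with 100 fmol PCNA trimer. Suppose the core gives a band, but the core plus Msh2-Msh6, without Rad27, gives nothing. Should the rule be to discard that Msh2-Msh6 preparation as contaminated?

No, because good Msh2-Msh6 does this. The core band comes from strand displacement by Pol delta, which Msh2-Msh6 almost abolishes at your ratio to PCNA. Strong suppression needs the Msh6-PCNA interaction but not mispair binding. It may be that too little PCNA is left free, though the test below works whether or not that is the reason.

Run three tubes without Rad27: core, core plus Msh2-Msh6, and that same mixture with PCNA well above Msh2-Msh6, say 600 fmol. A band that is present, lost and then restored confirms suppression. Look at mobility too, since the displaced flap slows one fragment while the other runs normally.

Next, at your original PCNA level, add about 5 pmol Rad27 per 10 µL, with and without Msh2-Msh6. The complete reaction should give mature product. Try the blank lane first as its baseline, since subtracting the core band would undervalue Rad27 and could make a working reaction look dead.

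If extra PCNA restores the band and the complete reaction yields mature product, keep the preparation.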